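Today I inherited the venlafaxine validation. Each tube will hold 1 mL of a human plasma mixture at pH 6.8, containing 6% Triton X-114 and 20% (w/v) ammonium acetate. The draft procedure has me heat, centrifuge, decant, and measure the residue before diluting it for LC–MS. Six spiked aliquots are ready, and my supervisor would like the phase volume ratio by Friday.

The 20% ammonium acetate catches my eye, because that is enough to leave the surfactant sandwiched between two aqueous layers. My decanted residue would then be extract plus the salt solution below it. I would be counting that solution in the numerator of the ratio when it belongs in the denominator, and all six tubes could agree on an inflated answer.

I will look at one tube straight after centrifuging, since the evidence for this arrangement is limited to one plasma system. If the thick phase is in the middle, I will pour off and measure the top liquid. Next I will put a microsyringe tip on the tube bottom, gently pull out the lower liquid, and measure that as well. I will re-spin to check for stragglers of aqueous liquid, read the surfactant volume, and add ethanol last.

The number to report is Vs/(Vupper + Vlower), meaning surfactant volume over the two aqueous volumes combined. I expect Vs to be roughly 100 µL, but I have no dependable figure for Vlower until I collect it.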